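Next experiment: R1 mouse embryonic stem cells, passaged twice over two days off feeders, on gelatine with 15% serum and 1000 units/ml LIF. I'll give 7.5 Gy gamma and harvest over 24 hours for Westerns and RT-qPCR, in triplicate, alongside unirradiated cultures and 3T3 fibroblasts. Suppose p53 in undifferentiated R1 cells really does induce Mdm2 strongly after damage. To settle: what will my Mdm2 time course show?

I first wonder whether these will still be stem cells when I irradiate them. Feeders mainly supply LIF and attachment, and 1000 units/ml LIF with serum on gelatine is a standard maintenance condition for R1. Even without LIF, substantial differentiation takes a few days. With it, I expect only a small differentiated fraction over my three days, whereas masking a strong response would take most of the culture. Two passages also dilute the non-dividing feeders to a minor contribution.

Next I compare induction with cell loss. A dose of 7.5 Gy makes roughly a few hundred double-strand breaks per cell, ample to stabilise p53 within an hour. Mdm2 transcripts should follow within one to two hours, and protein soon afterwards. Embryonic stem cells die readily at this dose, but apoptosis builds mainly over roughly 8–24 hours. It would have to remove the responding cells within the first few hours to hide induction, so it should mostly affect my late samples, through lower yields and possibly caspase cleavage of Mdm2.

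I therefore expect a clear Mdm2 induction over unirradiated R1 cells, reflecting the stem cells' own response. As rough estimates, mRNA should rise severalfold and peak around 2–4 hours, with protein peaking around 3–8 hours, then both should ease back as feedback lowers p53 and cells die. The 3T3 cells should also induce Mdm2 if their p53 is intact. Harvests at 0, 1, 2, 4, 8, 12 and 24 hours should capture this.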